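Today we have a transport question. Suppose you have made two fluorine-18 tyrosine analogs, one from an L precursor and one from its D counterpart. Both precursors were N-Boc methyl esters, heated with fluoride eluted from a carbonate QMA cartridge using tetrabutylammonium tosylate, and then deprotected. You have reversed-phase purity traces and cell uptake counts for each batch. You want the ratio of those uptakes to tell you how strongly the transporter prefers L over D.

Before you divide, establish what the cells received. Base can remove the alpha proton during labeling, and these precursors should both give nearly racemic product. Even a highly selective transporter could then give a ratio near one.

Why doesn't a neutral salt save you? Tosylate pushes basic anions off the cartridge, so it performs little better than hydroxide. Conditioning with bicarbonate makes the eluate more basic still. Rinse with water only.

So resolve a racemic standard on a teicoplanin column, and analyze each batch. From the peak areas, enantiomeric excess is 100 × (S − R)/(S + R). Check the precursors by chiral HPLC too, and take a standard of known excess through deprotection.

If labeling caused a large loss, remake both tracers from N-trityl tert-butyl esters, which can stay essentially enantiopure even with hydroxide. Boc with tert-butyl gives partial protection. Bulk probably shields the proton, though the ranking rests on limited evidence, so measure your new batches. Then repeat the uptake experiment and calculate your ratio.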